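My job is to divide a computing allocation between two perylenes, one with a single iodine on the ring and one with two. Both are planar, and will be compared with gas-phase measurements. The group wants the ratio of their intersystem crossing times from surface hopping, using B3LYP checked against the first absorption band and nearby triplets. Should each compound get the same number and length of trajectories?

The missing solvent would be the standard objection, but the measurements won't have any either.

What bothers me is that the validation stops at the bottom of the ladder, while the quantity we want may draw on rungs much higher up. If those are physically different excitations, passing the check says nothing about them. And I can't choose run lengths from a timescale that I don't trust.

I know how this goes in iodinated BODIPY. The low ππ* states scarcely couple, and the strong spin–orbit partners are iodine lone-pair charge-transfer states. B3LYP gets the bright singlets right but drops those partners by over 1 eV. For perylene that is only a suspicion, although iodine sits on a flat π system here too. If it holds, I'd have too much mixing with those states included and too little without them. Nor can I count on a ratio to cancel the error, as the second iodine brings its own states and gaps. We might report a fault of the functional as a substituent effect.

I'll therefore reserve the first block of time for ADC(2) on both molecules: ten singlets and ten triplets, and more until I see every iodine's nπ* states and the lowest C–I σ* states. Next come B3LYP, M06-2X and Tamm–Dancoff BHLYP, with the same triple-zeta basis and pseudopotential, matched by orbitals. If I'm right, B3LYP's nπ* states should fall well below the reference. I'll take a functional that places the high states acceptably in both compounds, include the strongly coupled ones in short pilots, and divide the remaining time on that basis.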